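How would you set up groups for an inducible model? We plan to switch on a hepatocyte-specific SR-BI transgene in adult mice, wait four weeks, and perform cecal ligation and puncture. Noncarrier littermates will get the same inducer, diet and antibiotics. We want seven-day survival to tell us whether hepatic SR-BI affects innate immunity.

Best answer: You're opening a drain on a pool that other organs use. Their reserves can dwindle even though nothing has been switched on inside them.

Here the pool is HDL cholesterol, which feeds the adrenals. Constitutive liver-directed SR-BI overexpression can strip their lipid and weaken the corticosterone response to sepsis, probably by this route. Four weeks may or may not suffice, but if it does, endocrine deaths will look like impaired immunity.

Check adrenal Oil Red O staining after induction, in five mice per group, and septic corticosterone in eight. For survival, give carriers and noncarriers a vehicle arm and a steroid arm apiece. Start with 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously just after surgery, then half doses on each of the next four days. Compare steroid with vehicle within each genotype, since a shrinking gap between genotypes could simply mean that you've harmed the noncarriers.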